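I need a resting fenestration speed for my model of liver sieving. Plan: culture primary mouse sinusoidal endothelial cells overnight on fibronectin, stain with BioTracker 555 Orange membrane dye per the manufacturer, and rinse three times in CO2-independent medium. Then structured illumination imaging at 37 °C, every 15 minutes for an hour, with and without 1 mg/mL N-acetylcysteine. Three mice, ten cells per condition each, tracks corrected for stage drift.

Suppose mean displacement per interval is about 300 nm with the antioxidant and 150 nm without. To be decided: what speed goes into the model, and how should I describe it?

The telling detail is that an antioxidant doubles the movement. Exciting a membrane dye generates reactive oxygen species, so the likeliest explanation is that imaging slows the fenestrations and N-acetylcysteine protects them. The untreated value, 150 nm per 15 minutes or 10 nm/min, is therefore a poor resting estimate. The protected value is 20 nm/min, although protection may be incomplete and the antioxidant may have effects of its own.

Could the dye also change movement simply by sitting in the membrane? Both groups carry it, so its presence alone does not explain their difference. It could shift the absolute speed, but a large shift would require enough dye to alter membrane mechanics or the actin cytoskeleton that governs the pores. At recommended loading it should be a small fraction of membrane lipid, so this is a minor concern beside the twofold antioxidant effect and gives no reason to adjust the number.

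I will use about 20 nm/min, or 0.33 nm/s. I will describe it as the mean drift-corrected net displacement rate over 15-minute intervals in dye-labelled mouse sinusoidal endothelial cells, cultured overnight and imaged at 37 °C with 1 mg/mL N-acetylcysteine. It is my best approximation to resting movement and probably a lower bound on true speed, since any remaining light damage and any reversals between frames both reduce it.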